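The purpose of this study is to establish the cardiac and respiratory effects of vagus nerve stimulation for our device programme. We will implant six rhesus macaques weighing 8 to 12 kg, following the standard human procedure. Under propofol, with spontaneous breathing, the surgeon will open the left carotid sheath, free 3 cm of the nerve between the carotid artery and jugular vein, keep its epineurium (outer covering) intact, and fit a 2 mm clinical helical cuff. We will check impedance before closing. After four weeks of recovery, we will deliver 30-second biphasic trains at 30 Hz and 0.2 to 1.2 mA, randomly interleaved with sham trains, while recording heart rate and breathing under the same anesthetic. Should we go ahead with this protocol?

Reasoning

Propofol dampens autonomic reflexes and depresses breathing, so it could change the size of our responses. Interleaved sham trains share the same anesthetic background, though, and spontaneous breathing leaves respiratory effects visible. We can therefore make a sound comparison for anesthetized animals. Surgical injury is also unlikely to dominate, because four weeks allows swelling to settle and the cuff to become encapsulated.

Cuff fit and current seem reasonable too. A macaque of this size has a cervical vagus on the order of 2 mm across, and a helix tolerates some mismatch. Our range should recruit large fibres first and may reach the smaller cardiac fibres near the top. Impedance will confirm an intact circuit, but cannot tell us which nerves lie inside it.

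That matters because the human operation assumes that the nerve between the carotid and jugular is the vagus alone, with the sympathetic trunk lying separately behind the sheath. This separation varies among mammals, and in dogs the two run as one trunk. In macaques they can also lie closely together, and we should allow for a shared outer covering. If we leave that covering intact, two nerves could look like one and both end up in the cuff.

Would the extra fibres respond? Cervical sympathetic preganglionic axons include small myelinated fibres much like the cardiac vagal efferents. At the same distance from the contacts, their thresholds should overlap, so we could not separate them by adjusting current. Their activation could alter cranial vascular tone and carotid reflexes, and any accompanying cardiac sympathetic branches could oppose vagal slowing. Shams would not expose this, since both pathways would switch on together.

We should amend the implantation before proceeding. We cannot be sure how many animals would be affected, but the risk of attributing mixed stimulation to the vagus is substantial. The surgeon should identify both nerves under magnification, separate them where joined, and cuff only the vagus. We should then confirm each cuff's contents histologically at the study's end.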